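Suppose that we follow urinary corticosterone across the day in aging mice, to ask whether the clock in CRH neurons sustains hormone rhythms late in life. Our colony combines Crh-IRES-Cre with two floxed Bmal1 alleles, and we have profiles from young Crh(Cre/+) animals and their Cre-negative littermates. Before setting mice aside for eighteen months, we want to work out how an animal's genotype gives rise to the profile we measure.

Let each floxed allele recombine independently with probability p. A neuron keeps BMAL1 unless both recombine, so the fraction retaining it is 1 − p². Urine reflects the population's output, so low p can preserve the rhythm. This presumably explains why one Crh-IRES-Cre copy leaves both protein and rhythm intact.

More Cre should raise p, so intercross the carriers to obtain Crh(Cre/Cre); Bmal1(fl/fl). That also doubles the insertion, so age Crh(Cre/Cre); Bmal1(+/+) controls alongside them and require normal profiles. Since outcomes differ across labs, first check both doses by CRH and BMAL1 co-staining.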